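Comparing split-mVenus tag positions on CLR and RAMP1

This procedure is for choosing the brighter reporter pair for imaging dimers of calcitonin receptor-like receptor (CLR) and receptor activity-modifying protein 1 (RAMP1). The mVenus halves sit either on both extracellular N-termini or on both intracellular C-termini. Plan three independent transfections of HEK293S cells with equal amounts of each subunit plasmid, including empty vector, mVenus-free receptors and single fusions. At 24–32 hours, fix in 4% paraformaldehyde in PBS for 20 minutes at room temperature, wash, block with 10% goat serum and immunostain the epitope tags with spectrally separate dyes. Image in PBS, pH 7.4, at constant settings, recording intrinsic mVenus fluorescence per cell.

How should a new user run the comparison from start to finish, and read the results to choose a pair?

Choose the pair that gives the higher background-subtracted mVenus fluorescence per cell consistently across the three transfections, provided its signal reaches the cell edge and its controls are dark.

Seed cells at equal density and transfect both pairs and all controls side by side, keeping total DNA constant with empty vector. Fix everything at the same time within the 24–32 hour window, then wash, block and stain together. Leave out detergent if you want extracellular epitope tags to report surface receptor. Set the microscope on the brightest sample so that nothing saturates, and keep those settings throughout.

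Select cells by their tag staining, so that mVenus brightness does not influence which are measured. Record whole-cell and cell-edge mVenus intensity, along with both stains, in several fields per condition. Subtract the background from cells expressing mVenus-free receptors, calculate one mean per pair per transfection, and compare those three paired values.

Empty vector shows autofluorescence and non-specific staining, mVenus-free receptors reveal any dye bleed-through, and single fusions confirm that neither half fluoresces alone. If one pair is dim but stains normally, it probably complements poorly. If its staining is also weak, poor expression or delivery is the likelier cause. Either makes it the less useful reporter. If the pairs are similar, take the one with the clearer cell-edge signal.

You might wonder whether the different surroundings of the tags make the comparison unfair, since mVenus dims in acid and the N-terminal halves pass through the secretory pathway. However, fixation collapses the cell's pH gradients, and both pairs are read at pH 7.4, well above the fluorophore's pKa of roughly 6. Both also receive the same fixation, which mVenus tolerates. Any difference in folding or assembly between the two locations is part of the performance you are comparing, so the brighter pair is the one to take forward.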